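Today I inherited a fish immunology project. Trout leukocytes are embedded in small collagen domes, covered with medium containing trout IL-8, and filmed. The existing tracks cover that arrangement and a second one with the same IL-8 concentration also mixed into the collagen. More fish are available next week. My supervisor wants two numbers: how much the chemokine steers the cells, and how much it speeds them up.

A quick subtraction of the two outward velocities could understate steering. Collagen might adsorb IL-8, leaving an outward gradient even in equally dosed domes. That mechanism is unproven, so I will measure and report their drift separately.

For each fish, I will run both existing arrangements plus chemokine-free and gel-only domes. Steering is outward velocity with IL-8 in the medium alone minus outward velocity without IL-8. Gel-only domes should send cells inward, though not necessarily as strongly. The equally dosed domes supply my second number, which is their speed minus the chemokine-free speed.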